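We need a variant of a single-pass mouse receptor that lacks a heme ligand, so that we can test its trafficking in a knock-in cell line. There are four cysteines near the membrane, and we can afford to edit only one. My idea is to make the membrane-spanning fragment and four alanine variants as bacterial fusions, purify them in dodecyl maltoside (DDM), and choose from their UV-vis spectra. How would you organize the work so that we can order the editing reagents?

Most people would screen all five proteins in DDM and pick the largest spectral change. That can fail if purification has already made the wild type resemble a ligand mutant. This happens with a maltose-binding protein fusion of human transferrin receptor 1–100, whose two-thiolate bands near 370 and 450 nm appear with a Triton X-100 recipe but largely give way to a 385 nm band with a DDM recipe. Check your fragment for that risk first.

Divide one wild-type membrane pellet. Purify one share in fresh Triton, stored cold and dark, using 1% initially and 0.1% later. Purify the other alongside it in DDM, using 2% and 0.2%. Exclude imidazole, which competes off cysteine ligands, and scan against the corresponding buffers.

If the shapes agree, screen in either. If only one recipe yields a split band, and does so again on repetition, run all five proteins in parallel under that complete recipe and report both wild-type spectra. The screen nominates a residue without proving that it binds heme in the intact receptor. Order reagents for a cysteine whose replacement reproducibly removes the wild type's thiolate signature.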